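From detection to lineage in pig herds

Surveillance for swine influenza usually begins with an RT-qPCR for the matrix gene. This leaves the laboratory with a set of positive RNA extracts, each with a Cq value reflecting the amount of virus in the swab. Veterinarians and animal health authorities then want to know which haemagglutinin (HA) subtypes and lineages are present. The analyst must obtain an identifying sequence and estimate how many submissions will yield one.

HA varies far more between lineages than the matrix gene does, so a low matrix Cq says nothing about whether HA primers will bind. A universal pair validated mostly in birds can fail on the large majority of European swine swabs, even with abundant RNA and a short target. The remedy is to give every circulating lineage its own pair.

1. Build a separate alignment of recent regional sequences for each lineage. European work requires avian-like H1, human-like H1, pandemic H1 and H3.
2. Select one pair from each alignment, amplifying about 180–230 bases across the cleavage site. This step matters most. Keep degenerate positions few, match the 3′ ends closely, and shift any primer that fits its lineage badly.
3. Put all pairs into a one-step RT-PCR, each primer at 0.2 µM.
4. Incubate at 48°C for 30 minutes and 94°C for 2 minutes. Perform 45 cycles of 94°C for 30 seconds, 55°C for 30 seconds and 68°C for 40 seconds. End with 2 minutes at 68°C, adjusting enzyme-dependent steps to the kit.
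5. Purify the product from a gel, sequence it and compare it with lineage references.
6. If a strong sample fails but another segment amplifies, examine primer fit before trying again.

For budgeting, multiply the number of samples below Cq 30 by about 0.9 and add about a sixth of the remainder. The evidence for these rates is slim, and mismatch is the likely explanation rather than a proven one, so run a pilot that includes every lineage. Universal primers for other regions of HA may behave differently.

Where a label suffices, use the more sensitive lineage-specific multiplex RT-qPCR first. Sequence its dropouts to keep it current, and check a subset both ways. Other hosts, continents and later years call for new alignments, while fine clade assignment calls for longer sequences.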